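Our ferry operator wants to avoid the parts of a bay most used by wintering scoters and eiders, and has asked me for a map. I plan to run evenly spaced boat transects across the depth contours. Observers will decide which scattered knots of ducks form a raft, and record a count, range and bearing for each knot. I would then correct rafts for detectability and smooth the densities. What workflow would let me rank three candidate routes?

Redrawing the boundaries between rafts changes the number of rafts but leaves the number of ducks alone. That matters because, in aerial tuna work, groups become fewer and bigger with distance although summed schools and biomass stay about level. My own view is that spotters carve up close clusters and run distant ones together. Your observers might do likewise, but ducks also vanish behind waves, so let your records decide.

Before correcting anything, place each knot in an equal-width band of perpendicular distance. Plot total knots and total ducks beside raft numbers and knots per raft, resampling transects for intervals.

If the totals fall, use a narrower range or model detection. If only rafts fall, and the intervals leave no room for a serious loss of ducks, a raft-based correction could inflate your map. In that case, begin with a strip transect across the level range. Include any raft with a knot inside, and divide each segment's ducks by its strip area. Smooth those values as relative densities, then redo the map at half the width. If the ranking holds, recommend the route crossing the lowest summed density.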